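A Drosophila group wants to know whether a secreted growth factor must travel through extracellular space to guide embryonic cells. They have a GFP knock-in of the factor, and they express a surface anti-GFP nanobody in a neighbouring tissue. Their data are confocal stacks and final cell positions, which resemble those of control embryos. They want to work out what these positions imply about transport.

Position depends on ligand received, which falls only if the neighbouring tissue captures some. A compatible tag does not guarantee capture, so normal positions may reflect unchanged supply. Therefore, first image ligand on that tissue. If it is absent, express the ligand's own receptor isoform there and image again. Capture can still leave enough for guidance: EGL-15(5A) in worm muscle displaces only about half the sex myoblasts. Therefore, also measure ligand in correctly positioned targets against stage-matched controls, holding source distance comparable. The worm fraction may not transfer to flies.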